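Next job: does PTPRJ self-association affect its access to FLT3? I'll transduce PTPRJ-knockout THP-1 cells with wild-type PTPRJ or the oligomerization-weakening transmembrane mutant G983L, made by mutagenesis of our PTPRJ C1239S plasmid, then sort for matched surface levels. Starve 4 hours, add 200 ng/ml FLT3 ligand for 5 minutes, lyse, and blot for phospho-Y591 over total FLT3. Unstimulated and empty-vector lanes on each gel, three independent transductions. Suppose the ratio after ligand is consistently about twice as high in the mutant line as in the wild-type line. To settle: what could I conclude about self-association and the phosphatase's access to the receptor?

The template decides this one. C1239S replaces the catalytic cysteine, and introducing G983L into that plasmid leaves the substitution in place. Unless it was deliberately reverted, my mutant is G983L/C1239S, an inactive phosphatase, and I am comparing it with an active one.

An inactive enzyme cannot dephosphorylate FLT3 however well it reaches it, so roughly twofold higher phospho-Y591 is plausible from C1239S alone. I'd expect the mutant lane to resemble empty vector, or perhaps exceed it if the dead enzyme binds and shields the site. Matched surface levels and three transductions would only make that same difference reproducible.

I should sequence both positions, rebuild G983L on the wild-type backbone and repeat, with C1239S alone as the inactive control. Lower phosphorylation with active G983L than with wild type would then fit the idea that self-association restricts access.

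As designed, I could conclude nothing about self-association or access to FLT3, because loss of catalytic activity is enough to explain the result.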